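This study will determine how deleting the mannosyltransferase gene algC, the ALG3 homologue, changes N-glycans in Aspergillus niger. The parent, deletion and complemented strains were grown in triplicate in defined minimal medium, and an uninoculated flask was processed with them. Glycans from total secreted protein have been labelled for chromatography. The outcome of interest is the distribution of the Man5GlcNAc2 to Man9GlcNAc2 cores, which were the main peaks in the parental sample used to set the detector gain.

The analysis will use the existing minimal medium cultures. Growth conditions can conceal a deletion's effect when the parent does not make the relevant product, as happens with Och1-dependent glycans of A. fumigatus in minimal medium. Here the targets are core glycans, and the parental sample already contains them. Any loss will be visible, so cultures in rich broth are unnecessary.

1. We will align each chromatogram with Man5GlcNAc2 to Man9GlcNAc2 standards and flag signals found in the uninoculated sample.
2. We will divide each peak area by the total fungal glycan area in that run, then report the mean and spread for each strain.
3. We will attribute a change to algC when it is consistent across replicates and reversed by complementation. New or shifted peaks will be included, because an incomplete precursor can yield unusual cores.
4. We will check assignments by mass spectrometry and mannosidase digestion, since retention alone establishes neither composition nor linkage.

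The conclusions will describe core glycosylation under the growth conditions used.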